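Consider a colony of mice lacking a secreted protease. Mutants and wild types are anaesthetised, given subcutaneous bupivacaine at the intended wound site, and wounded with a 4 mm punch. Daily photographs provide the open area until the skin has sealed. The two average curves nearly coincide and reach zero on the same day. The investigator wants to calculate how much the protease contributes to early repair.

Let f(t) be open area divided by starting area. For each mouse, define A = Σ[f(t) + f(t+1)]/2 for t = 0 to 4. Larger A means slower early closure.

Let W be the wild-type mean with saline, G the mutation's effect, B the drug's effect in wild types, and M the amount of genotype difference that the drug removes.

| Injection | Wild type | Mutant |
|---|---|---|
| Saline | W | W + G |
| Bupivacaine | W + B | W + B + G − M |

Subtracting within the bottom row cancels B but leaves G − M. Overlap therefore fits both a dispensable gene and a completely masked effect, whatever the sample size. Masking is plausible because bupivacaine can slow wild types for days while leaving closure day unchanged.

Finding G requires the saline row. Randomise both genotypes to both injections concurrently, with veterinary-approved alternative analgesia throughout. Estimate M as the saline gap minus the bupivacaine gap, with a confidence interval. Positive B and M indicate masking. Published findings conflict, so measure both yourself. Until then, the protease's contribution is unresolved.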